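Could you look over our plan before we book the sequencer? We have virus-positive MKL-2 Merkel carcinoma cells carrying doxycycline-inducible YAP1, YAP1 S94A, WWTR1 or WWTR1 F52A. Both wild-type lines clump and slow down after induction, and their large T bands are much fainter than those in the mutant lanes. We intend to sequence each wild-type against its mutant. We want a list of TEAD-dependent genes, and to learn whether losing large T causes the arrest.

1. Make a fifth line with inducible GFP in the same vector, and use it as the reference throughout. S94A and F52A can increase large T, so part of the gap on your blot may come from darker mutant lanes.

2. Pilot all five lines with and without doxycycline, and set replicate numbers from the variance. Wild-type should roughly halve T antigen RNA, a change that qPCR can fail to call significant.

3. Harvest RNA around day 3, before viability declines. Assess protein, viability and EdU around day 6, breaking up clumps enzymatically. Expect milder growth suppression from WWTR1.

4. Verify that CCN1 responds only to the wild-type proteins. This checks TEAD activation but cannot exclude other mutant activities.

5. Compute log2(induced/uninduced) per line and subtract GFP's value, giving W for each wild-type and M for each mutant. Report both with two-sided tests. Your proposed contrast yields W − M, which inflates repression whenever M is positive.

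6. Read negative W with flat or positive M as support for TEAD dependence. Matching shifts suggest stress or a TEAD-independent route. Check that the blots agree with the RNA. The mutant rise is unexplained and rests on few cell lines, so establish its size in yours.

7. In the sequencing data, contrast every construct with GFP, using, say, a twofold change and adjusted P ≤ 0.05. Drop a wild-type hit only if its mutant moves it the same way. Dropping every shared hit would lose real targets that move oppositely.

8. Restore large T from a constitutive promoter, with an RB1-binding-defective version in parallel, and blot to confirm that levels hold after induction. For YAP1, anticipate partial rescue that needs RB1 binding, with clumping unchanged.

When you write this up, avoid claiming direct repression. These experiments cannot show it, and the viral control region has no consensus TEAD motif.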